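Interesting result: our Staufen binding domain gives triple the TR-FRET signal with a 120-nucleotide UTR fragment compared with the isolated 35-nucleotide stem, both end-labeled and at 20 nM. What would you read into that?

My first guess is that the longer RNA carries more protein. Staufen's double-stranded RNA binding domains largely recognize duplex shape, and a 120-nucleotide fragment may offer several sites where the stem offers one or two. If the donor is on the protein, each extra copy near the acceptor adds signal. I wouldn't read it as threefold tighter binding, since signal at one concentration mixes affinity, stoichiometry and geometry.

Tighter binding is possible, though, because the flanks could add contacts or stabilize a stem that frays in isolation. Folding could also bring the end label closer to the protein, and FRET is steeply distance dependent. The duller explanation is that the RNAs differ in labeling efficiency, so check their dye-to-RNA absorbance ratios if they're directly labeled, and subtract a protein-free blank for each.

The most useful next experiment is competition, which takes the labels out of the comparison. Keep the labeled stem as the probe, ideally at or below its Kd with limiting protein, and titrate each unlabeled RNA in threefold steps from about 3 µM to below 1 nM. Similar IC50s point to geometry or labeling. A long fragment that wins by a few fold per molecule, but ties per base pair of duplex, probably just has more sites. A much larger advantage suggests that the context really improves binding.

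Refold both RNAs first and check them on a native gel. Heating the stem dilute and snap-cooling it helps, since short hairpins readily form dimers. Adding a protein titration to that gel is worthwhile too, as a ladder of shifted bands on the long fragment would support multiple occupancy.

If the long fragment does compete better, disrupt the stem within it and trim each flank in turn, with an unrelated, similarly structured RNA as a control. That will tell you whether you have a specific site worth mapping or simply Staufen's general liking for duplexes.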